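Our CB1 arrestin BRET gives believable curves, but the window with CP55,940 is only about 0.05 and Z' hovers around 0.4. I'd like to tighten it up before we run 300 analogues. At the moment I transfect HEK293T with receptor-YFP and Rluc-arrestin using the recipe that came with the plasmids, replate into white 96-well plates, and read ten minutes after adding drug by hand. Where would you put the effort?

I'd put the effort into the transfection first, then timing. At a Z' of 0.4 you're close: a window of 0.075 with the same noise would give you 0.6.

1. Titrate the plasmids. Per six-well, try 25, 50 and 100 ng Rluc-arrestin against 30, 100, 250, 500 and 1,000 ng receptor-YFP, with total DNA constant. Low donor usually helps because unrecruited arrestin dilutes the signal, provided counts stay well above background. Use beta-arrestin2, which CB1 recruits better. More receptor isn't always better: CB1 is constitutively active, so an excess may recruit arrestin before you add drug and shrink the window. To check whether yours does, include donor-only wells and an inverse agonist such as 1 µM rimonabant. If vehicle sits well above donor alone and rimonabant lowers it, extend the receptor series down to 1 ng.

2. Add GRK2 or GRK3 in the same experiment, starting around 250 ng. CB1 recruits arrestin fairly weakly, and extra phosphorylation is often the cheapest way to enlarge the window.

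3. Run a 30 minute time course at 37 °C with 1 µM CP55,940, since ten minutes may miss the peak. Dose with a multichannel in the reader's order and at its pace. Add 5 µM coelenterazine h at least five minutes beforehand, subtract each well's predrug baseline, and average three reads around the peak.

4. Reduce well noise. Use poly-D-lysine, about 40,000 evenly suspended cells per well, gentle washes and 0.5 to 1 second integration. If longer integration tightens replicates, you're short of photons. If it doesn't, look at cells and dispensing.

5. Control compound handling. Cannabinoids stick to plastic, so make serial dilutions in DMSO, then transfer into buffer with 0.1% fatty-acid-free BSA just before use, keeping final DMSO constant and at or below 0.5%.

Compare conditions by Z' rather than window alone, then confirm the winner with half-vehicle, half-agonist plates on three days. Once it holds at 0.5 or above, freeze a large transfected batch, check that it performs after thawing, and include a CP55,940 curve on every screening plate. Settle on GRK levels beforehand, because extra kinase can make partial agonists look fuller.

If it still falls short, move to Rluc8 or NanoLuc for more light, or try arrestin donor with a membrane-anchored acceptor and untagged CB1. For full curves in duplicate, your present assay may already be adequate.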